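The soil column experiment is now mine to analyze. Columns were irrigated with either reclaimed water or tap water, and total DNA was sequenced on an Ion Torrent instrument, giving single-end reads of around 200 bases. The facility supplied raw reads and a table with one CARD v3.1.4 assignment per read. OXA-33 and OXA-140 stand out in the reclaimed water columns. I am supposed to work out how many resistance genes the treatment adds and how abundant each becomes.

Counting rows would assume that each database name represents a different gene. That fails here on any sequencer, because this release's OXA-33 and OXA-140 are both truncated duplicates of OXA-4. I could credit the treatment with two additions when it made one, and underestimate that one's abundance.

First, and most important, I will line up the hit references with their entire family. Any entry lying wholly within a longer allele gets merged with it, and if several alleles contain it, all remain candidates. The 768 bp and 705 bp entries should fall inside the 831 bp OXA-4. That makes it my candidate even if the table barely mentions it. OXA-1 has no claim merely for being the usual family member.

Second, I will redo the search, saving equal best scores, and divide tied reads by assigned reads. Reads that miss every distinguishing position cannot choose an allele.

Third, I will assemble each column and predict genes. I need a complete gene that separates one full-length reference from the next best, so I must inspect reference coverage as well as identity.

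Fourth, I will map reads back at the nucleotide level, checking for even coverage and agreement at distinguishing sites. A well-supported minority variant stays separate, although I should watch for this instrument's homopolymer errors.

Fifth, each read gets counted once against the whole gene. Copies per 16S rRNA gene are (gene reads / gene length) / (16S reads / 16S length).

Sixth, I will compare coverage per base for gene and contig. Agreement supports that context. Excess gene coverage suggests additional contexts, while excess contig coverage suggests copies without the gene. Any host inferred from the flanks remains tentative.

My table will show family, supported allele, and merged labels. Where a column will not assemble, I can only say that OXA-4 is likely.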